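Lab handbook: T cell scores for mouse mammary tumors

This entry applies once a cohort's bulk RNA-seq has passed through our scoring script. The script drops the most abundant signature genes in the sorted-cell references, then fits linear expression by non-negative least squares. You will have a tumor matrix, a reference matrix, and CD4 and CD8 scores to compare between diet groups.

1. If the scores correlate at Pearson r ≤ -0.3, list each tumor's highest remaining signature gene and delete that whole list from all tumors and references. Extreme tumor genes escape reference trimming, dominate squared error, and shift signal between similar subsets.
2. Refit and repeat until r exceeds -0.3, because other extremes may remain. Use the new scores.
3. Record deletions and both correlations, and check against staining, because passing this heuristic cutoff does not establish accuracy.
4. Combine the subsets if anticorrelation persists or distinguishing markers run out, since their separation is then unreliable.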